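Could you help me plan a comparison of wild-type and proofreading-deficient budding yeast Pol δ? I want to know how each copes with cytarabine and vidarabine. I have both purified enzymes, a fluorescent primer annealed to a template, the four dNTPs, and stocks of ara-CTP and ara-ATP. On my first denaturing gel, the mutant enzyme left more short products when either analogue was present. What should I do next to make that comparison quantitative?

A quick conclusion from that gel could mistake unequal amounts of active polymerase for a proofreading effect, so match the preparations on analogue-free extension first. After that, an ordinary primer-extension time course is the right experiment.

In living yeast, araA and araC are held back mainly at their first phosphorylation, which is why growth assays use human ADK and DCK. You are giving purified enzymes the triphosphates. Activation is already complete, and kinases would contribute nothing.

Hold the DNA and dNTP concentrations constant and titrate each analogue separately, including a zero. Stop samples at several times with EDTA and formamide, then resolve them on denaturing gels. Divide the full-length signal by the total signal in each lane, and normalise to the same enzyme without analogue at that time. Repeat with independently assembled reactions.

If the mutant still stalls more, that supports a role for proofreading in removing the analogue. You can test removal directly by following excision from an analogue-terminated primer.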